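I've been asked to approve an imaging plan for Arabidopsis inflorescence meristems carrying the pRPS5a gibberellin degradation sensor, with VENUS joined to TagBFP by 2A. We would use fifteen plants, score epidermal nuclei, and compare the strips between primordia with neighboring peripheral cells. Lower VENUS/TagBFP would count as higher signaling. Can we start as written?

I'm comparing a ratio between places, so I should ask whether its reference means the same thing in each. Wherever numerator and denominator drift apart unaided, a false pattern can appear.

This reporter does have such a place. Even without a degron, its ratio falls at the meristem center, for reasons unknown. Comparing center with periphery would exaggerate stem-cell signaling unless I first mapped a nondegradable line.

But that error needs the baseline to differ between my regions. Both are out in the periphery, where the degron-free ratio is nearly flat, and no central nuclei enter either group.

I'll approve it. We'll keep the settings constant, calculate VENUS/TagBFP per nucleus, and compare the two regions within each plant. A lower ratio between primordia can be read as higher signaling, without correction.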